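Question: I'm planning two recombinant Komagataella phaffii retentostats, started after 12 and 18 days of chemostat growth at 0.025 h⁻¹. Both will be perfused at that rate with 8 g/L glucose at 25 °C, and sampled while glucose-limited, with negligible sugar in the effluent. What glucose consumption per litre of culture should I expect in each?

Best answer: Your unequal lead-in times catch the eye, because cells can carry earlier conditions forward. Days in low serum, for example, can suppress a cancer line's later colony formation even in full serum. In your yeast, the longer chemostat can nearly double maintenance and reduce viability, and that may well happen here.

It could change your answer only if the cells' demand determined total uptake. With essentially no glucose leaving, supply determines it. A culture with higher maintenance divides the same ration among fewer living cells.

So use the ordinary balance, perfusion rate times the difference between feed and effluent concentrations. Expect 0.025 × 8, or 0.2 g per litre per hour, in both vessels.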